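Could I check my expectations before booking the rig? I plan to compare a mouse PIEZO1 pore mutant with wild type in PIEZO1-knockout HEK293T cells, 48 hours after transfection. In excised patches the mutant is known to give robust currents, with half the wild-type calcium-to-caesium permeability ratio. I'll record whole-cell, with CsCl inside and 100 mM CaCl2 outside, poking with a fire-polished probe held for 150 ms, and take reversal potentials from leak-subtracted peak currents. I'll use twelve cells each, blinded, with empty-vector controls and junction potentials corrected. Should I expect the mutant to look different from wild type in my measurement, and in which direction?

The question is whether a selectivity difference seen in patches will survive your change of recording configuration and stimulus. Poking delivers force differently, and the mutant might activate or inactivate differently, but those effects mainly change current size. Reversal depends on what passes through the open pore. Robust patch currents also make it unlikely that you will have too little signal, and the knockout background removes native PIEZO1 from the comparison.

The size of the shift deserves a calculation, because calcium is divalent and the familiar monovalent estimate of about 18 mV for a halving does not apply. Assuming roughly 150 mM internal caesium and a wild-type permeability ratio near one, the constant-field equation puts wild type at about +5 mV and the mutant at about -7 mV. Activity corrections will move both values, but the separation stays around 11 or 12 mV. With a few millivolts of scatter between cells, twelve per group should resolve that comfortably.

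Calcium entry from a 100 mM bath could recruit chloride currents in a whole cell, and chloride would reverse close enough to those values to compress the difference. However, you are measuring the early mechanical peak, which arrives within milliseconds, and HEK293T cells have little fast calcium-activated chloride current. Slower conductances would matter more at the end of the 150 ms step, and calcium entry is modest near reversal. Series resistance is similarly forgiving, since the voltage error shrinks as the total current approaches zero. You have already covered leak and junction potentials, and any residual junction error should be shared by both constructs.

You should expect the mutant to reverse at a more negative potential than wild type, by roughly 10 mV, corresponding to a calcium-to-caesium permeability ratio of about half the wild-type value. I am confident about the direction and somewhat less so about the exact gap. The design suits the question, so I would book the rig and run it as you have described.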